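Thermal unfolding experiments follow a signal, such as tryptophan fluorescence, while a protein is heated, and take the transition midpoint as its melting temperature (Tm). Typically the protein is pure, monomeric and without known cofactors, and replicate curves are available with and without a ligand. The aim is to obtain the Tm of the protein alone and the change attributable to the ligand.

The usual approach takes the purified stock as the unbound reference, which assumes that adding no metal means having none. Yet surface histidines, carboxylates and terminal amines can retain zinc or other metals from reagents and equipment.

Binding to the folded state lowers its free energy, so unfolding requires a higher temperature. We can therefore write:

Tm(untreated, alone) = T0 + M.

Tm(untreated, with ligand) = T0 + L + M′.

Here T0 is the true baseline, L is the ligand's own effect, and M and M′ are the metal contributions. Subtraction leaves L + M′ − M. The metal terms need not cancel, because ligand can help coordinate metal or deliver it. At 10 mM ligand, a 0.1 mol% impurity supplies 10 µM. Finding T0 and L thus requires removing metal from every component.

Divide the stocks and keep one portion untreated. Equilibrate washed Chelex chelating resin with assay buffer to a stable pH. Treat protein, buffer and ligand individually, starting at about 50 mg/mL with an hour of gentle mixing. Separate off the resin, move to metal-free plastic, and remeasure pH and protein concentration. At each reported pH, melt both portions with and without ligand in triplicate, holding concentration and ramp rate constant. Then:

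T0 = Tm(treated, alone).

M = Tm(untreated, alone) − T0.

L = Tm(treated, with ligand) − T0.

These equations assume complete, harmless stripping. When M clearly exceeds replicate scatter, test that assumption. About 1 mM EDTA should give a value near T0, further resin should lower it no more, and about one equivalent of the suspected metal should raise it.

No typical size for M is established, so it must be measured. Report T0 with its treatment, and call unchecked values "as purified". T0 still includes any bound organic molecule, and it is not a native value for a genuine metalloprotein.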